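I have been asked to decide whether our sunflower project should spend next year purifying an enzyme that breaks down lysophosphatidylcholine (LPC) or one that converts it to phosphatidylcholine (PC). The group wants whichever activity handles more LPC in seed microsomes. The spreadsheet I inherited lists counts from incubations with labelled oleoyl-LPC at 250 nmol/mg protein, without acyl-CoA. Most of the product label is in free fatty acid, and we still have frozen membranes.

Repeat the assay with added LPC matched to the measured endogenous pool before choosing an enzyme. That will be my advice, because safflower microsomes hold only about 14 nmol/mg, and a large excess can shift the main product from PC to fatty acid. I will measure our pool, E, by gas chromatography and add A just below it. Since evidence for the shift is thin, I will also test 0.5–5 times E. I will count diacylglycerol with PC as its probable product, and multiply stock specific activity by A/(A + E) before calculating amounts.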